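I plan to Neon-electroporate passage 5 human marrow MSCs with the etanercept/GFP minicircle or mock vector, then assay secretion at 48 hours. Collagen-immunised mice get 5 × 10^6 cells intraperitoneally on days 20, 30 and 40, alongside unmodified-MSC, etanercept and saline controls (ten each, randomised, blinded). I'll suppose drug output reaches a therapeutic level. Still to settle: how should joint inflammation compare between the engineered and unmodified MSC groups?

Let's imagine the controls all behave and we still get the comparison wrong. What could they have missed?

One candidate is that electroporation or drug secretion changes the cells, so they stop resembling ordinary MSCs. A secretion assay wouldn't show that. But the minicircle is episomal, and etanercept is a secreted TNF trap with no obvious reason to switch lineage. We expect some death and temporary stress, with CD73, CD90 and CD105 retained. To reverse the result, the cells would have to lose more benefit than a therapeutic dose of etanercept adds, which is unlikely. Staining for those markers and dosing by viable count covers it.

The other candidate is fading exposure, since our 48-hour assay can't see what happens in the mouse. Human cells will be cleared, and antibodies to human etanercept could blunt the later doses. However, etanercept neutralises mouse TNF and persists for days, and our first dose arrives around disease onset, before such antibodies develop. This could narrow the late difference, but it is unlikely to erase the earlier benefit.

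So, given therapeutic output, we should expect less joint inflammation with engineered MSCs than with unmodified MSCs, seen as lower arthritis scores, less paw swelling and milder synovitis. Unmodified cells will probably give a modest, variable improvement over saline, while engineered cells should approach or possibly exceed the etanercept group, depending on its dose. If we want to attribute the whole gain to secretion, the mock-transfected cells should go into mice too.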